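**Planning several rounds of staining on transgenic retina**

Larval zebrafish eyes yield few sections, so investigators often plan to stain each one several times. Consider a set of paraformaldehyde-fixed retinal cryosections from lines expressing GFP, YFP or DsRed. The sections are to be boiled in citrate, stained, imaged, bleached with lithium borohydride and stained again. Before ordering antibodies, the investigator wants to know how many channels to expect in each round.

The usual plan counts every channel as available after boiling, which extends to all reporters what is seen with GFP. Citrate boiling quenches GFP, but YFP and DsRed in these sections can survive both the boil and the bleach. A conventional image merges a surviving reporter with any dye in its channel, and an apparently specific stain may consist wholly of reporter.

Whether these proteins are hardier or merely more plentiful is unknown. There is no established figure for how much remains, and results differ between laboratories. The investigator should therefore budget for one channel fewer and proceed as follows.

1. **Test the line.** Record unstained sections before and after the exact treatment, at the planned exposure, together with a treated non-transgenic sibling. A suitable retrieval uses 10 mM sodium citrate, pH 6, at about 100°C for 20 minutes. Retest whenever line, age, fixation or heating changes.
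2. **Allocate the channels.** A surviving reporter keeps its channel throughout and serves as a cell marker. YFP excludes 488 dyes, and DsRed excludes 555 dyes.
3. **Match the control.** Omit the primary on a section from the reporter line itself.
4. **Order the rounds.** Place weak targets early and persistent labels late. Anti-GFP recovers quenched GFP, but belongs in the last round because limited evidence suggests its signal is hard to remove.
5. **Clear the dyes.** Apply 1–2 mg/ml lithium borohydride for 30 minutes under at least 300 lux of white light to reduce Alexa Fluor 488 and 647. If Alexa Fluor dyes in the 555 channel resist, use pH 6 citrate at 60°C, for 30 minutes with secondary antibodies or 20 minutes after hybridisation chain reaction. Image every channel for residue before restaining.

Count a reporter's channel as available only once it has matched the sibling's background. Until then, order antibodies for the other channels.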